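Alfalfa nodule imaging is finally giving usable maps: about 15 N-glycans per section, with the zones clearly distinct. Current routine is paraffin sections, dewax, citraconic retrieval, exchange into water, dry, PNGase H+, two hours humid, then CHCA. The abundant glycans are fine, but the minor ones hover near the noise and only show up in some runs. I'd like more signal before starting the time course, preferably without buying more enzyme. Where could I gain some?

I'd first try dropping the water exchange. PNGase H+ works best near pH 2.6, and the exchange removes the acidic retrieval buffer that helps keep the section there. Unless your enzyme is already sprayed in acid, you may be getting only part of its activity.

I'd try these in order:

1. Keep the digestion acidic. Take slides from the citraconic buffer, near pH 3, straight to a desiccator to dry. This doesn't help in every lab, so check it against a rinsed slide. Also check the spray solution on a narrow-range pH strip and bring it to the supplier's optimum with dilute formic acid or TFA. Volatile acid can be lost during spraying, so if needed try a few millimolar citrate at that pH, keeping it low to limit suppression.
2. Give the enzyme more time and steady moisture. Compare two hours with four hours and overnight at 37 °C. Prewarm the sealed chamber and keep condensation off the slide, since variable humidity could explain the differences between runs. Shorten the incubation if the zones blur.
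3. Concentrate the signal in one adduct. Plant tissue is rich in potassium, so look for partners 15.97 above your sodium peaks. If they are substantial, add fresh water rinses before retrieval and try about 1 mM sodium acetate in the matrix.
4. Reduce the background. If CHCA clusters crowd the weak peaks, try a light overspray of 5 mM ammonium phosphate, separately from the sodium test.
5. Collect more ions. Tune the laser energy and shot count on spare tissue, and use larger, fully sampled pixels if the zones allow. Going from 30 to 50 µm gives nearly three times the area.

Start with serial sections from one block, comparing your current method, direct drying, direct drying with acidified enzyme, and both with longer incubation. Judge them by signal-to-noise for five minor glycans, then repeat the winner on another day.

If those peaks remain marginal, quantify them from zone-averaged spectra. Put a section from the same reference block on every time-course slide, and mix time points across slides.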